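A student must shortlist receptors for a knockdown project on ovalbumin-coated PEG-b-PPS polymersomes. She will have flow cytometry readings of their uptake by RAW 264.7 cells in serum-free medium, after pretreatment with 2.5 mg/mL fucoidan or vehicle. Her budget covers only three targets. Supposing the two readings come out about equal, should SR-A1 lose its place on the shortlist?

**1. Would equal readings justify dropping SR-A1?**

No. That inference assumes that fucoidan can only reduce uptake. Under these conditions it increases uptake of bare PEGylated polymersomes, for unknown reasons. A similar boost to coated particles could conceal blockade, although this has not been established.

**2. What should she measure before choosing targets?**

She needs four groups in one run: bare and coated particles, each with vehicle and with the same fucoidan dose. She should pretreat washed, serum-free cells for 30 minutes and add particles for 2 hours, both at 37 °C. She should subtract cell-only background from each median fluorescence, and check viability and surface SR-A1.

**3. How do the results settle the shortlist?**

If bare uptake rises while coated uptake falls, a coating-dependent route is supported, and knockdown can test whether it uses SR-A1. If bare uptake holds steady, the usual reading applies. If it falls, inhibition cannot be assigned to the coating alone. If it rises while coated uptake stays level or climbs, the question is open, and she should keep SR-A1 as a candidate.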